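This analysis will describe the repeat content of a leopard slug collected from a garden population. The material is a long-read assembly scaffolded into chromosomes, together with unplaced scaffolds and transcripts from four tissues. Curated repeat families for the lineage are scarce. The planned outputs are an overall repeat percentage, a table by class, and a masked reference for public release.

The customary first step is RepeatModeler followed by RepeatMasker, and we will begin there, with LTR discovery and relevant Dfam families. Because these tools favor interspersed elements and short tandem units, they may miss most satellite sequence. We will therefore continue as follows.

1. We will hardmask interspersed hits in a duplicate assembly and run Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. A maximum period of 2000 will be adopted if it adds appreciable coverage on a test chromosome.

2. Hits will be converted to zero-based BED and merged with all RepeatMasker intervals. Merged length divided by assembly length will be the headline figure, with added tandem bases in their own row.

3. The released reference will be the original assembly softmasked with those same intervals.

4. Classes will be reported as ranges across this pipeline and HiTE, since matching totals can conceal different classifications.

5. We will inspect unmasked sequence for periodicity and confirm that transcript-supported coding exons are largely spared. Unplaced scaffolds will be summarized separately, and long, repeat-poor ones will be checked for bacterial origin.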